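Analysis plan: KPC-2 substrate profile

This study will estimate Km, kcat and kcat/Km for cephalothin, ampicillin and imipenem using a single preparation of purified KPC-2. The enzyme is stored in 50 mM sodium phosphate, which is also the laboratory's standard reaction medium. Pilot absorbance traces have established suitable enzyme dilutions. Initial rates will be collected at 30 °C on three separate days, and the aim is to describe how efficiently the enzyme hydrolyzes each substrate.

Primary measurements will use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, adjusted to pH 7.0 at 30 °C. The standard medium is unsuitable because phosphate is a competitive KPC-2 inhibitor (Ki approximately 7 mM). At 50 mM, it would overstate Km and understate efficiency severalfold while still producing well-fitting curves. The enzyme stock will be diluted more than 100-fold overall, leaving less than 0.5 mM phosphate.

Interference will be assessed with replicated saturation curves at 10, 25, 50 and 100 mM of each buffer. NaCl will bring all solutions to a common ionic strength, calculated as ½Σcz² with counterions included, so that salt effects are not mistaken for binding.

For each substrate and buffer, rates will be fitted jointly to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] denoting buffer concentration. An extra-sum-of-squares F-test will compare this model with mixed inhibition, and individual fits will be inspected for rising Km at stable kcat.

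Evidence is thinner for ampicillin and imipenem than for cephalothin, so no shared correction factor will be applied. Phosphate results will be labeled apparent.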